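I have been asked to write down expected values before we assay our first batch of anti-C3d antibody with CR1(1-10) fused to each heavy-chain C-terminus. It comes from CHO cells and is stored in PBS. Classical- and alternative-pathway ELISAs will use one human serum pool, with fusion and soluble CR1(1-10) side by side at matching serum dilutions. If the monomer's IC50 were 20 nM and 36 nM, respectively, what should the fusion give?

Donor variation would be most people's first concern, but both proteins will see the same pool.

It is tempting to divide both numbers by two. That treats a molecule with two grips as though it were two separate molecules. Once one grip has caught hold, the other is confined near the surface, and if another target is within reach it binds far more readily than it would from solution. I cannot assume that both assays offer that opportunity equally.

The alternative pathway builds its convertases on C3b laid down in clusters, which probably lets the second CR1 unit catch a neighbor. Classical convertases are built on C4b and appear to benefit less. If I predicted 18 nM for the alternative assay, a good batch would seem suspiciously strong, and a damaged one might look exactly right.

The size of the gain has to come from experience with this family: about 6- to 12-fold over monomer in the alternative pathway, and around twofold in the classical. I will therefore enter 3-6 nM for alternative and about 10 nM for classical, both as intact protein. The dilutions must reach well below 3 nM to capture the uninhibited plateau. If the alternative IC50 does land near 18 nM while the classical one meets its prediction, I will check for clipping before accepting the batch.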